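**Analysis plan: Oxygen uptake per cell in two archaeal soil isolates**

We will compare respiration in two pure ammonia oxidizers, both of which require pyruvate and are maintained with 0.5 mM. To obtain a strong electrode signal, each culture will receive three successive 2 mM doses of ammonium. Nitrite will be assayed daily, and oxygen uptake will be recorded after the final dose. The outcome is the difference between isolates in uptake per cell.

The customary denominator is nitrite multiplied by a fixed cell yield, but this assumes that cells multiply for as long as they oxidize ammonia. Pyruvate is consumed in scavenging their peroxide, and repeated ammonium doses can exhaust it. Growth may then cease with nitrite still accumulating. Whichever isolate ran short first would be credited with more nonexistent cells, lowering its apparent respiration.

We will therefore give 1 mM pyruvate with every dose, totaling 3 mM for 6 mM ammonium, and check that no bacteria have grown on it. This proportion is borrowed from *Nitrososphaera viennensis* and is not an established minimum, so we will verify it in both isolates.

Early yield will be calculated as the change in cell density over the change in nitrite. Counts after each dose will be compared with the density that yield predicts. If counts level off as nitrite increases, we will replenish pyruvate and confirm renewed growth before measuring respiration. Oxygen uptake will always be divided by a count made on the assay day.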